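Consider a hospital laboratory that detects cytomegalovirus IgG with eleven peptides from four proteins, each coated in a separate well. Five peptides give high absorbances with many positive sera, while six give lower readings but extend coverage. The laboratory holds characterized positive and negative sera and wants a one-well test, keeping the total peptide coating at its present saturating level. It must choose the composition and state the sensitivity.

An ELISA reading measures the antibody left after washing. In a well coated with one peptide, IgG can grip two identical neighbors and remain firmly attached. Among eleven equimolar peptides, only about one neighbor in eleven matches, so more antibodies probably hold by one arm and wash away. Although this explanation is unproven, mixed wells typically read below a serum's best individual well, even when antigen greatly exceeds antibody.

Separate-well coverage therefore cannot be quoted for the mixture. Peptide strength matters most: allow for a loss of a few percentage points of sensitivity with strong peptides, and possibly twenty or more with moderate ones. Proceed as follows.

1. Rank the peptides by signal strength and frequency of recognition, giving little credit for readings barely above the cutoff.
2. Mix only the strong peptides, preferably representing several proteins. With five, use each at one fifth of the total concentration.
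3. Assay the mixture and individual peptides with the same sera, conjugate and substrate. Include weak sera and those recognizing only one peptide, and subtract each serum's no-peptide reading.
4. Establish the mixture's cutoff from negative sera. It may be higher than the individual cutoffs, which can also cost positives.
5. Calculate retention as mixed signal divided by highest individual signal, estimating it separately for weak reactors. A serum is at risk if its best signal is below the mixture's cutoff divided by typical retention.
6. Try moderate peptides one at a time. Because each dilutes the others, retain it only if gains outnumber losses at matched specificity.
7. Determine sensitivity on independent sera, comparing the mixture with both the separate-well panel and the best single peptide.

The expected losses rest on limited evidence, and laboratories disagree about small mixtures, so check even a pair against its members. If the loss is unacceptable, retain separate wells or seek stronger epitopes.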